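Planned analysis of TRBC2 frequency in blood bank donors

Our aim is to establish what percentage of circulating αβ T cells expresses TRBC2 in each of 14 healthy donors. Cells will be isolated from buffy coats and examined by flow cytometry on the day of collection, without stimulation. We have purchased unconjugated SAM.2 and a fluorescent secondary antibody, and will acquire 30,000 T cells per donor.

SAM.2 can undercount TRBC2+ cells, even after normalization to single positives. Findings vary across laboratories, so we will first co-stain several donors with conjugated anti-TRBC1, ensuring that the secondary binds only SAM.2.

Acceptance requires two separate clusters, few double negatives, and TRBC2+ and TRBC1-negative frequencies agreeing within a few points. We will then report TRBC2+ cells among all live CD3+TCRγδ− singlets.

Otherwise, we will validate another clone, such as JX1.1. As a last resort for these healthy donors, we will report the TRBC1-negative percentage as inferred usage, provided TRBC1 forms two clean peaks.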